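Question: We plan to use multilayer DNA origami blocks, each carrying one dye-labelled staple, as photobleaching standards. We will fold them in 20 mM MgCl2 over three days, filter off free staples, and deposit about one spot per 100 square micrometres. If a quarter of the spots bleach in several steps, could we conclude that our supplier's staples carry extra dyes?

Best answer: Most people would worry about chance overlap, but your spots are far too sparse for that to explain a quarter.

Look instead at the generous preparation step. Past an optimum, giving a process more can return less of what you want. Lysine hydrochloride, used to stop glutaraldehyde fixation, forms its coloured product more slowly in large excess, probably because of the accompanying salt.

Your excess is warm time. Complex origami can fold in one to four hours, and the remaining days appear mainly to add multimers, probably from finished blocks associating. A dimer carries two dyes, so you could blame perfectly good staples.

Follow light scattering while cooling from 67 °C, one degree per half hour. Refold using only the steps where intensity jumps, holding each until it levels off, then chill promptly to 4 °C. Confirm monomers by gel and imaging before counting bleaching steps.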